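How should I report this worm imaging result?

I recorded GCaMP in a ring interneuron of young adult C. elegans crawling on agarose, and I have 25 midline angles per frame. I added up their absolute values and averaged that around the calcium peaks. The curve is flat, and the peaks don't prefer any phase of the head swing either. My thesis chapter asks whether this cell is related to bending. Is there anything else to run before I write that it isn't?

Best answer: That conclusion could mistake a change in the kind of bending for no change at all. Your sum lumps the regular crawling wave together with turning, and a gain in one usually comes with a loss in the other. A phase test can miss this because amplitude can change anywhere in the swing.

Split the posture first. Run PCA on pooled wild-type signed angle vectors, covering straight travel and turns, and take the top two components, or eigenworms. For each frame θ, rebuild the wave as u = (θ·e₁)e₁ + (θ·e₂)e₂. Undulation amplitude is Σ|uᵢ|, and turning amplitude is Σ|θᵢ − uᵢ|. Make sure u looks like a travelling wave and that big residuals aren't tracking failures.

Now redo your peak averages for each amplitude, using only forward crawling and starting with windows of one to two seconds. If they diverge, the cell's activity accompanies a shift between modes.

Both could still be flat. The neural precedent is a single cell, so check individual animals, time-shifted traces and a calcium-insensitive reporter.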